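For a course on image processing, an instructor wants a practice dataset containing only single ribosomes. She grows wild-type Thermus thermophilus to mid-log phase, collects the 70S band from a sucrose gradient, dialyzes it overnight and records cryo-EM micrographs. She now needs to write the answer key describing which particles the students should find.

Question 1. Can she write "monomers only" on the strength of the gradient?

She cannot. The band shows how particles sedimented during the spin. This bacterium has long-form hibernation promoting factor (HPF), a dimeric protein whose unused binding domain can probably collect a second ribosome afterward. True 100S particles could therefore be common, even from growing cells.

Question 2. How can she establish what the images contain?

She should tally dimers (D) and monomers (M) manually in several micrographs, checking that the pairs meet at a recurring 30S–30S interface. The share of ribosomes in dimers on the grid is 2D/(2D+M). Measuring matters because the effect is not established across species. Resedimenting the dialyzed sample and finding a 100S peak would show that pairing preceded freezing.

Question 3. What should she use if the exercise requires a sample without dimers?

She should purify ribosomes from a strain in which HPF, or its C-terminal dimerization domain, has been deleted. Cutting the band more narrowly would still retain HPF-bearing monomers.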